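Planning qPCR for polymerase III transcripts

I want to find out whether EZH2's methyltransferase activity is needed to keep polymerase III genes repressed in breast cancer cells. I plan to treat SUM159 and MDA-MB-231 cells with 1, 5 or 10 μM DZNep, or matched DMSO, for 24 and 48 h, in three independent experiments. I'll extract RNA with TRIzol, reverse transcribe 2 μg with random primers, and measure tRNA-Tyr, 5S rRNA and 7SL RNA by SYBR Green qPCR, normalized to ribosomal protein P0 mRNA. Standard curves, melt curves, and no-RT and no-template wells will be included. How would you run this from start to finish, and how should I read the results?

The comparison assumes that treated and DMSO cells differ only in EZH2 catalysis. DZNep, however, inhibits S-adenosylhomocysteine hydrolase, and the accumulating metabolite inhibits many methyltransferases. At these doses and times it also commonly depletes EZH2 and its PRC2 partners. Substantial protein loss is likely, so lost catalysis cannot be separated from lost scaffolding.

Reverse transcription efficiency may not cancel either. Mature tRNA-Tyr carries methylated bases that obstruct reverse transcriptase. Undermethylated tRNA made during treatment could copy better and mimic induction, which neither P0 nor a DNA standard curve would reveal. The size is uncertain, but when readthrough is poor, a modest undermethylated fraction could double the signal. This matters little for 5S and 7SL, although their large, stable pools respond slowly.

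Finally, P0 mRNA may shift with growth arrest, and a twofold fall would mimic twofold induction of all three targets.

As planned, an increase would show only a response to DZNep. To test catalysis, use a selective inhibitor such as tazemetostat at roughly 0.1 to 1 μM, with matched DMSO, sampling at two, four and six days because H3K27me3 declines slowly. Keep cells subconfluent, and blot for H3K27me3, total H3 and EZH2. Extract with TRIzol, treat with DNase, and reverse transcribe equal inputs with random primers. Use intron-specific primers for precursor tRNA-Tyr, which better tracks transcription, retain the planned qPCR controls, and validate P0 against two other references before calculating efficiency-corrected ratios. Increased precursor with reduced H3K27me3 and preserved EZH2 would support a catalytic requirement, best confirmed by rescuing EZH2 depletion with wild-type but not inactive enzyme. No increase despite loss of the mark would argue against that requirement, even if DZNep raises the transcripts.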